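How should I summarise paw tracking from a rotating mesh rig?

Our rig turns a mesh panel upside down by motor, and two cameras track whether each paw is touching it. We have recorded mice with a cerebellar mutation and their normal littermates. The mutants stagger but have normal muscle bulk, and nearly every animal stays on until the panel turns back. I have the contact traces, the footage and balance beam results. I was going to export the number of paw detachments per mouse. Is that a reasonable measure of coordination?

Best answer: Your traces come from two ways of staying on a mesh. A capable mouse travels around and occasionally hangs by its front paws, probably because it can spare the support. A strong but uncoordinated mouse keeps its back paws anchored and stops briefly. The tracker logs the first animal's acrobatics as detachments, so your export could make the normal littermates look impaired. They may release their hindlimbs ten or more times as often as the mutants.

I would process it this way.

1. Hide the genotypes, and have someone check the detected events against the footage.
2. Extract events where the hindpaws come off while the forepaws hold. Provisionally treat more of these as better function, and keep them out of every error score.
3. Put obvious missed grasps and grip losses that lead directly to a fall in their own tally. Give forelimb releases another column, with no assumed direction.
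4. Count motionless spells and add up their duration, with higher values meaning worse function. Try a minimum of about 1 s and settle it on coded pilot clips. Pauses can average under 3 s, so a 3 s software filter could erase many.
5. Report time to fall and the number lasting until the panel turns back. Lasting that long does not show normal coordination. If hang times differ, divide counts and motionless time by time on the mesh.
6. Calculate Spearman correlations with the beam results separately for each genotype, since pooling lets the group difference create a correlation. If frequent releasers slip more or fall early, reconsider their releases as failures.

Do run that last check, because the evidence for this reading is narrow and the releases have not been shown to be voluntary. Fatigue or reduced exploration could give similar scores, and if your mice later become markedly weak, dangling legs may indicate impairment.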